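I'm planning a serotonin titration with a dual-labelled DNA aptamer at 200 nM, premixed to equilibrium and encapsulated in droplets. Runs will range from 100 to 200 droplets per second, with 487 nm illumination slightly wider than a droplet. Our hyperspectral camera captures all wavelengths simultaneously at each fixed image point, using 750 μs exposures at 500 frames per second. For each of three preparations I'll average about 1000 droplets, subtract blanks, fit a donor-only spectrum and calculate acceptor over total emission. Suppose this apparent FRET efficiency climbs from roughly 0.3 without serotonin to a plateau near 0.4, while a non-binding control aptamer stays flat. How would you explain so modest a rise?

FRET reports dye separation, averaged over all the conformations present, so even complete binding gives a small signal if the dyes move little. Droplets do travel during your exposure, but all wavelengths are recorded together, so blur affects donor and acceptor alike and cancels in the ratio at either flow rate.

With the control flat, your rise most likely reflects a real, modest rearrangement on binding. Taken at face value, 0.3 to 0.4 means roughly 7% less separation, or about 0.4 nm for a typical dye pair. The free aptamer is probably already partly folded, while direct acceptor excitation and any molecules that cannot bind would compress the change further.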